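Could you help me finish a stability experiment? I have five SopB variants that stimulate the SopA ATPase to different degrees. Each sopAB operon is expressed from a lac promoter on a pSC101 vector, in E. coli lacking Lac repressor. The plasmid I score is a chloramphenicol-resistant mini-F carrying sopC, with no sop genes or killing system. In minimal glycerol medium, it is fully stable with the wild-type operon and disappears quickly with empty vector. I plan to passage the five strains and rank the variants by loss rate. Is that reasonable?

Yes. Such rankings can mislead when the proteins are encoded on the same plasmid as their centromere, because weakened variants may then look almost normal. Your proteins come from a separate vector, and your controls already show a wide assay window. Go ahead with the strains you have.

1. Start several independent cultures of each variant, wild type and empty vector, selecting for both plasmids.

2. Wash out the chloramphenicol and dilute into your glycerol medium, keeping selection for the pSC101 vector. Plate a sample immediately to establish the starting point.

3. Passage the cultures, recording cell numbers and dilutions so that you can count generations. Sample the empty-vector control and any unstable variants within the first five to ten generations. Follow stable strains for longer.

4. Plate each sample with selection only for the supply vector, then test colonies for chloramphenicol resistance. The resistant fraction is F. After n generations, loss per generation is L = 1 − (Fₙ/F₀)^(1/n).

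5. Divide each variant's rate by the wild-type rate, and show the empty-vector rate as the ceiling. Give uncertainties, and treat variants that you cannot distinguish as tied. If you see no wild-type losses, report a detection limit instead of dividing by zero.

6. Plot loss against the stimulation deficit, which is wild-type activity divided by variant activity.

7. Before crediting the trend to ATPase stimulation, confirm similar protein levels and mini-F copy numbers across strains. Check that the variants still bind DNA, bind SopA and associate with themselves.

Describe the outcome as a ranking under your expression conditions. These rates do not estimate loss of natural F, and a claim about that would need the alleles at their native locus. For the ranking you asked about, your present design is the right one.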